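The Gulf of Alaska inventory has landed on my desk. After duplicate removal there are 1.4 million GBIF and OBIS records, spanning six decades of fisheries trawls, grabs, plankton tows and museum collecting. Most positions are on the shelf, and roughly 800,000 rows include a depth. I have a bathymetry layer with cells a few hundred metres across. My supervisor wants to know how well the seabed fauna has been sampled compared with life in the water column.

The natural first move is to delete every row that lies deeper than its cell. With data like mine, that could take about 400,000 records, largely from the shelf, and leave a set in which only one in twenty is benthic. I might then report a seabed sampling gap that I had enlarged myself. A grab is taken right at the cutoff, so a slight error could reject its whole species list. That explanation is untested, but failing the comparison doesn't prove a record false.

I'll begin by dividing the gulf at the 500 m contour and excluding records that claim a greater depth on its shallow side. This should catch well under 1%, though it misses errors within a zone. It gets its own line in my report.

The 600,000 rows without depth will receive a zone by position and a flag. They still count toward coverage and richness.

For the rest, I'll take d as sampling depth minus seafloor depth, both positive downward, and set a tolerance t from the providers' depth accuracy. A row is planktonic when d < −t, benthic when |d| ≤ t, and below the seafloor when d > t. That last group stays in the database, sits out the habitat comparison, and is reported separately. Coastal rows without a cell need their own count too.

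Not everyone finds losses this large, so I'll run a random sample before giving my supervisor a figure. Then I'll map the flags and break them down by source, station, decade and zone. Small offsets would suggest grid resolution, while large or constant ones would send me to the metadata.

Finally, I'll report counts at several tolerances, without assuming that a wider one rescues much. I'll also trace adult clams and sea stars through the labels, which describe only position, to see how much bottom fauna I've set aside.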